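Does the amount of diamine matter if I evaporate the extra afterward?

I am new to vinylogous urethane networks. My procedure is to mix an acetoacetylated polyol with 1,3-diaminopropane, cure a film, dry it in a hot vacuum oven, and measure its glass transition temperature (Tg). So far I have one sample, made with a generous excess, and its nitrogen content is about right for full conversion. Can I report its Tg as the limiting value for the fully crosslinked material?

No. With that diamine, your sample may lie on the falling side of a peak.

Evaporation works when pendant amines exchange with other sites, expelling diamine and creating bridges. Singly bound diaminopropane seems to have another option: adding to the nitrogen-bearing carbon of its own enamine. The product is a hexahydropyrimidine, a cyclic aminal that connects nothing and outlasts the oven treatment. Thinner films will not rescue it, and nitrogen content can appear normal even where Tg has dropped.

Start by counting. A spacer of n atoms makes a ring of n + 3, so yours makes a comfortable six. The simplest remedy is a longer diamine, for which Tg should plateau.

If you keep diaminopropane, work near 1.0–1.2 amine groups per acetoacetate, meaning 0.5–0.6 mole of diamine per mole of sites. Locate your maximum with closely spaced ratios from 1 to 2.5, and run a long diamine alongside as a control.

Next, compare infrared spectra from before and after drying. Successful condensation trades the 1739 and 1714 cm⁻¹ bands for a pair near 1649 and 1597 cm⁻¹. A recovered ester band at 1739 with another near 1238 cm⁻¹ points toward aminal, whereas leftover acetoacetate brings its ketone band too.

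Report the breadth of each glass transition, since it can be unusually wide. Support any claim about crosslinking with swelling or the modulus above Tg.

To see whether bonds still exchange, use a fast scanning calorimeter, cooling at 0.005–0.1 K/s and reheating at 50–1000 K/s. Look for an additional endotherm beyond the glass transition. For each event, Ea is −R times the slope of ln(β/T²) versus 1/T, where β is heating rate and T is absolute event temperature.

Treat the ratios as approximate. The mechanism was inferred for a single polymer, so those checks matter for yours.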